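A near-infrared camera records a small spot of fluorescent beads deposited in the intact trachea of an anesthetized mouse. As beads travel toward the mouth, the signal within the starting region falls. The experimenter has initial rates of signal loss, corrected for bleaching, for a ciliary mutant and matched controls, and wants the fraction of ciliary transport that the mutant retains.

Beads leave through ciliary transport C and expiratory airflow, giving rate R = C + A(C). Airflow's extra contribution A is small with healthy cilia but roughly 80% of the control rate with immotile ones. Because A differs between groups, subtraction cannot cancel it. Stopping breathing sets A = 0, leaving R = C. Therefore, deposit beads and image immediately after euthanasia at 37°C, and calculate R(mutant)/R(control). Evidence across laboratories is mixed, so test both predictions: controls should stay near their live rate, and known immotile animals should fall to about zero.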